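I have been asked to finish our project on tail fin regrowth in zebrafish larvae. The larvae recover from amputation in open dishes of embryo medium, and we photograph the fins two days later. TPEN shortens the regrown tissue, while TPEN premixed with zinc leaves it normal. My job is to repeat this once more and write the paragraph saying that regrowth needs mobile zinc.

I can't name the metal yet. These dishes are aerated, so TPEN can strip even tightly held Cu(I) by trapping it as Cu(II). Premixed zinc blocks that capture too, so I would get rescue whichever metal mattered. After a viability pilot, I'll run vehicle, TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I) side by side. If PSP-2 stunts regrowth and its loaded form doesn't, copper is implicated. If only TPEN works, although PSP-2 measurably lowers copper, zinc becomes more plausible, with iron and manganese still possible.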